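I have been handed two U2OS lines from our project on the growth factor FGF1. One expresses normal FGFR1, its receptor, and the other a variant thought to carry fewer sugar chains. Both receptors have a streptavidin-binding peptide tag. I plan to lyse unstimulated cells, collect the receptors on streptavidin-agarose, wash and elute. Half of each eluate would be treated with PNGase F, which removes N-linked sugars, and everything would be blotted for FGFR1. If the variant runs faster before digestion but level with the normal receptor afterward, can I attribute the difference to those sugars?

An FGF1 project using this resin makes me think of ligand pull-downs. When recombinant FGF1 is added to streptavidin-agarose, it binds strongly to the beads themselves, and the amount recovered exaggerates receptor binding. If I were measuring that, I would need to try the ligand on empty resin and consider FGF2 in its place.

My protocol has no ligand addition, though, and my antibody detects the receptor. I am measuring how far FGFR1 travels through a gel. The beads only collect it, which is a job they do well. FGF1's attraction to the resin, whatever lies behind it, has no route into this result.

So I will capture both receptors as planned, denature the eluates and split them. One half gets PNGase F and the other gets the same incubation without enzyme. I will run all four samples side by side with size markers.

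If the mobility gap closes after digestion, I will attribute it to N-linked sugars and report that the variant carries less of that carbohydrate. I will book the gel tank and proceed.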